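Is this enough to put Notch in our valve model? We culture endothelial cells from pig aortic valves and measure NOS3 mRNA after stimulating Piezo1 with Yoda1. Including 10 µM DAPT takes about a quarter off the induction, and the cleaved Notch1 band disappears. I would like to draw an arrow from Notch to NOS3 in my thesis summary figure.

Hold off on the arrow. Your blot shows that DAPT blocked cleavage, but that dose can also lower Yoda1-evoked calcium entry by nearly a third, which might explain your whole effect. That estimate rests on limited work in human cells, so check yours.

Run fura-2 recordings with and without DAPT, keeping your original doses and timing. Integrate the baseline-subtracted 340/380 ratio over a fixed interval that includes the plateau, and subtract the corresponding no-Yoda1 control. The fraction lost is 1 − (DAPT area / vehicle area). Don't deduct this from your NOS3 loss, since the two needn't be proportional.

Then repeat the calcium assay, blot and qPCR with 5 µM GI254023X, an ADAM10 inhibitor expected to leave entry intact. If it blocks cleavage, spares calcium and lowers NOS3 induction, the pathway has real support. Confirm with NOTCH1 knockdown, again checking calcium, because both proteases cut other proteins. If cleavage stops but induction survives, suspect DAPT's upstream effect.

For now, report the decrease and say that reduced calcium entry could account for it.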